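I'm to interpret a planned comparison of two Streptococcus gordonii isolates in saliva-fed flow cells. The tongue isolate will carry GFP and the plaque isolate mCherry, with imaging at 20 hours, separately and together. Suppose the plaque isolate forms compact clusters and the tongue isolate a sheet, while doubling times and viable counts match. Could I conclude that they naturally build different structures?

Origin and tag would change together in every sample. When two things always travel together, no amount of replication reveals which produced the effect. I might therefore call the clusters a trait of the plaque isolate when only its red derivative makes them. The matching counts wouldn't rescue me, since they say nothing about where cells sit.

There is limited reason to take this seriously. In S. mutans, an mCherry construct can induce aggregation in one clinical isolate yet spare another, by an unknown route. Whether S. gordonii does likewise is open.

I could conclude only that these two tagged strains differ. To go further, I need each isolate built with each reporter, and all four imaged singly before choosing the mixture. I'll request both untagged parents too, a shared counterstain, and five fields per sample in three independent runs. Only versions that match their parent's coverage, thickness and cluster size, within replicate variation, should go into the mixed flow cells.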